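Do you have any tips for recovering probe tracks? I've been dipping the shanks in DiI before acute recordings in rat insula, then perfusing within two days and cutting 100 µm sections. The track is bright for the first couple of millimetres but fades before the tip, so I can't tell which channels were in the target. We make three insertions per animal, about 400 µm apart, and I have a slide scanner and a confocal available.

My best bet is that the dye is wiping off on the way down, which is common on a long path to insula. Clean the shank as the manufacturer recommends, then apply DiI at 1 to 2 mg/ml in ethanol or isopropanol in five to ten coats, letting each dry. Work under a microscope and concentrate on the tip, since dye tends to collect higher up. Open the dura, clear any blood, and insert slowly, around 2 to 5 µm/s, without leaving the tip soaking in saline. Recoat before every insertion.

The next possibility is that the deep track is there but faint, or has passed into neighbouring sections. You can check this on your existing slides by taking confocal stacks at the expected depth and two or three sections either side, with enough gain to saturate the upper track. A dot that moves between sections means you're cutting obliquely, so keep every section in order and block the next brain parallel to the probe. A track that dwindles within one plane points to the coating.

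Processing can also strip DiI, especially if you use Triton, alcohols or solvent-based mountants. Image a fresh vibratome section in PBS before and after your usual processing to find out. Use an aqueous mountant and scan promptly, or switch to fixable CM-DiI if you need immunostaining.

With insertions only 400 µm apart, I'd use DiD for the middle one so that the tracks can't be confused, provided you have a far-red channel.

If the tip still won't show, fit a line through the visible track, register it to a rat atlas with a tool such as HERBS, and extend it to your manipulator depth, allowing for shrinkage. Refine that using landmarks in the recordings, such as quiet white matter, and flag channels near borders as uncertain. This should also rescue animals you've already cut. For passive probes rated for it, a small electrolytic lesion after recording gives a firm depth marker.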